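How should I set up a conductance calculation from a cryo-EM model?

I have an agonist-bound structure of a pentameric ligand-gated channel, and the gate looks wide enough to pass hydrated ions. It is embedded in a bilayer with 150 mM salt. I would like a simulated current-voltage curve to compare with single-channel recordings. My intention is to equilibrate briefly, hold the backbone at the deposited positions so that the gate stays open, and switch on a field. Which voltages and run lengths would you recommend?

Best answer: Before applying any voltage, give the protein about a microsecond to relax, and take your restraint coordinates from that run.

Ions can reach the pore mainly through lateral fenestrations between the extracellular subunits. These may be too narrow in a cryo-EM model even when the gate is open. Your restraints would preserve them, which can cut inward current severalfold and create false rectification. They can take hundreds of nanoseconds to widen, so brief equilibration will not do.

1. Restrain the backbone at 5 kcal/mol/Å² for 5 ns, taper to zero over 20 ns, and continue freely for 25 ns.
2. Run about four 1 µs replicates with no field or backbone restraints. Retain the agonist with distance restraints near 0.25 kcal/mol/Å².
3. Plot each domain's RMSD, pore hydration, and the pore, apical and fenestration radii. Drop everything before the plateau.
4. Without seeing any currents, pick at least two later frames with wet pores and typical fenestrations.
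5. Hold each backbone to its own frame at 5 kcal/mol/Å² to prevent distortion under voltage. Keep the deposited model as a control.
6. Apply 0, ±100 and ±250 mV using E = V/Lz, where Lz is the box height. Use at least three 150 ns runs per voltage, and extend them if crossings are rare.
7. Divide net transferred charge by time. Fit inward and outward slopes separately, and compare both slopes and their ratio with the recordings.

If unexpected rectification remains, sort crossings by lateral or apical route and rerun the transmembrane domain alone. That construct overestimates conductance, but losing the asymmetry implicates the removed domains.

Expect partial improvement, as outward current may overshoot and the remedy has had little testing. Never use collapsed frames. If all of them collapse, restraining only the pore during relaxation is a sensible but untested fallback.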